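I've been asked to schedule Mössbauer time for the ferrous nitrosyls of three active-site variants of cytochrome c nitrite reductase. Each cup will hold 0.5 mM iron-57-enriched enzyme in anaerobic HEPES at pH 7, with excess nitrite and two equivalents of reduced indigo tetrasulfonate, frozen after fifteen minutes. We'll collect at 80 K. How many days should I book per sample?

Counting time depends on how much of the species is in the cup, and this species can come apart while the means of rebuilding it are rationed. Any such complex stays abundant only as long as each loss is made good. Once the supply runs down, dissociation takes over unless enough free ligand is around to rebind.

Here the ligand is NO, and replacing it from nitrite uses up dye. At EPR concentrations, a leaky variant treated this way reaches only a third to a half of full occupancy. I suspect the same in these cups, which would mean four to nine times the counting for equal signal-to-noise. Fifteen minutes could make it worse, since variants can need over an hour, probably because reduction waits on slow loss of the proximal ligand. My booking could run out with the nitrosyl still buried under the other hemes.

So I'll plan on pushing NO back onto the iron with excess donor. The working recipe is 30 minutes of reduction, about 30 equivalents of DEANO from anaerobic stock at pH 11 or above, and another 60 minutes capped before freezing. That is meant for 60 µM enzyme, so I'll need a stronger stock and a check that the buffer holds. I'll find each variant's plateau with 10 µM enzyme at the same ratios, then count spins by EPR on an aliquot of the concentrated preparation. It should show about one per active site, and I'll calculate the days from that count.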